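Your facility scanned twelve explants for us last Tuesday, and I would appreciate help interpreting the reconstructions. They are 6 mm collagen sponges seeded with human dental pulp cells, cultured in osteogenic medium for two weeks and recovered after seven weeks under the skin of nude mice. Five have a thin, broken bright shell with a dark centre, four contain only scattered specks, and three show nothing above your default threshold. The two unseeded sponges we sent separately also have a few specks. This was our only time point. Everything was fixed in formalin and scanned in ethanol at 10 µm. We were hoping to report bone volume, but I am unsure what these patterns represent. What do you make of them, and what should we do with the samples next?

My best reading is patchy mineralisation at the surface of some sponges, with little convincing evidence of bone yet. Micro-CT cannot distinguish bone or dentine-like tissue from calcified collagen, so I would report mineralised volume for now.

- The five shells probably reflect cells concentrated at the surface, where seeding and oxygen supply are best. They could be real tissue formation or passive calcification, perhaps begun in the osteogenic medium. The dark centres could hold either living soft tissue or dead cells.
- The four with specks cannot yet be distinguished from your unseeded controls, which show that some signal arises without added cells.
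- The three negatives may contain osteoid or faint mineral below our default threshold.

Keep the samples in 70% ethanol and do not decalcify them yet. First, ask us to reanalyse all fourteen with one phantom-calibrated threshold, plus a lower one as a sensitivity check. Report every explant's mineral volume in mm³, including zeros, since sponge shrinkage distorts volume fractions.

Histology will then settle it. I would embed two shells, one from each other group and one control undecalcified in resin for von Kossa and Goldner's trichrome. Decalcify the rest in 10% EDTA at pH 7.4 for one to two weeks, then use paraffin sections for H&E, osteocalcin and a human-specific marker such as Ku80. If resin is unavailable, cryosections will do. Use the scans to choose the cutting planes, as thin shells are easily missed.

Organised matrix with embedded cells and an osteoblast lining supports bone, while tubular matrix suggests dentine. Acellular granules on sponge fibres indicate dystrophic calcification. The human marker shows whether your cells are in that tissue.

Next time, scan a few constructs on implantation day and at two to three weeks, since this experiment cannot show when the mineral formed or whether some was lost. Without an inducer such as BMP-2, mineral in precultured gels can resorb under the skin before seven weeks, though collagen sponges may behave differently. If yours declines, harvest earlier or add BMP-2 at implantation. If the centres prove empty, seed from both faces or use thinner sponges. If they are cellular but fibrous, try an HA/TCP carrier and ten to twelve weeks.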